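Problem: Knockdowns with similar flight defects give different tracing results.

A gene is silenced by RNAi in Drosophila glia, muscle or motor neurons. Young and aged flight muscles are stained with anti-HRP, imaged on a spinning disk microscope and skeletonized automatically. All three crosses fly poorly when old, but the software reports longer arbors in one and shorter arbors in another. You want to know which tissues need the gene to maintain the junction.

Cause: The skeleton measures neuronal membrane, which can persist or expand as synapses deteriorate. Length can move either way depending on the perturbation, so a long arbor does not clear a tissue of involvement.

Remedy: Decide from the share of boutons that keep their synaptic proteins.

1. Stain both ages for HRP, Synapsin and dPak, and image the same fiber region to a fixed depth.
2. Have the software detect boutons from HRP alone, so that those lacking markers are still counted.
3. Lock thresholds using young controls. For each marker, compute 100 × positive boutons / all boutons.
4. Export raw counts with density, which is 1,000 × boutons / length in µm, because elongation dilutes density.
5. Compare each cross with its matched background through a genotype-by-age interaction, keeping length tests two-sided.

Marker loss beyond that of controls implicates the tissue in maintenance, whatever the skeleton does. Check it against flight at both ages, since staining cannot establish function. Evidence for knockdowns is limited, so pilot each driver.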